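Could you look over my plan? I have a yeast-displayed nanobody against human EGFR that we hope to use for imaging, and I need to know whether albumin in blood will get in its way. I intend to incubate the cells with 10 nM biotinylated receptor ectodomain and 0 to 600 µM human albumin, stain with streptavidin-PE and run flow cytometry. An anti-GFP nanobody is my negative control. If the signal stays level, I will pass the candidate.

Add an unrelated EGFR binder that does not bind albumin, and run it at every albumin concentration. Hundreds of micromolar albumin can brighten target-binding cells while non-binders stay at background. A level curve could therefore conceal partial competition, and subtracting the anti-GFP signal would not reveal it.

Choose this reference from another scaffold if possible. Keep your negative, add the parental scaffold, include several high albumin concentrations, and confirm that the display tag does not bind albumin.

Read the controls first. Climbing negatives suggest nonspecific staining. If they stay flat while both EGFR binders climb together, report retained binding. If your nanobody lags behind the reference, suspect competition.

To estimate the gap, subtract background and divide by display level to get S. Calculate R = S(with albumin)/S(without albumin), then Q = R(candidate)/R(reference). A Q near one indicates similar tolerance. This unvalidated correction assumes equal proportional enhancement, so match target occupancy and try a second reference. Evidence for the rise is limited and comes from staphylococci, so let your reference show its size in yeast.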